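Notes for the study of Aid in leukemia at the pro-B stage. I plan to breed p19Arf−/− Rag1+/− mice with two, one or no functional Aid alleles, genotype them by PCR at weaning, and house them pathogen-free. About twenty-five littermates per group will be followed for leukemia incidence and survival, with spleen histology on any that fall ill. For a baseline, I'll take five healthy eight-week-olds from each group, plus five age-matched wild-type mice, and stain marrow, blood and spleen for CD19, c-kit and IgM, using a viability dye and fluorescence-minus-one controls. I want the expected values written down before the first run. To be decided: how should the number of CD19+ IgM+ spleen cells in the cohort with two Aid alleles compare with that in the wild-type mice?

Your cohort with two Aid alleles differs from wild type in lacking p19Arf and one copy of Rag1. The pro-B block needs both Rag1 copies gone. One functional allele supports essentially normal V(D)J recombination, so Rag1+/− mice make IgM+ B cells and fill their spleens with them. Leakiness of the knockout allele is beside the point, since any residual activity would be trivial next to the intact copy.

Arf loss could expand B-cell precursors somewhat, but it should not greatly change the mature pool in healthy eight-week-olds. Separately bred wild-type mice may also differ in background or housing, which could shift counts modestly, but by nothing like the near-total loss that a Rag1 block causes.

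So write down about the same number as wild type: as a rough estimate, 40 to 60 percent of splenic leukocytes, or some 30 to 60 million CD19+ IgM+ cells per spleen. Count total viable cells so that you can convert percentages to numbers.

This matters for the larger study, because these mice will have no pro-B arrest and will carry mature B cells able to express Aid. You couldn't assume that their tumors were pro-B, or that any Aid effect arose at that stage. If Rag1+/− is a slip in the notes, or describes the breeders, the experimental animals should be p19Arf−/− Rag1−/−, in which CD19+ IgM+ spleen cells will be virtually absent. Settle that before breeding, and make sure your PCR distinguishes heterozygotes from nulls.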